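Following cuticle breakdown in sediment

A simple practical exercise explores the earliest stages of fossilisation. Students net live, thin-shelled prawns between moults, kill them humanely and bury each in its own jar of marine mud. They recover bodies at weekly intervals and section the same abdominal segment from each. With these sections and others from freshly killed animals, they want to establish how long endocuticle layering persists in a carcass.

Score each section against the fresh controls as intact, partly degraded or unlayered, and plot the proportions against burial time. Use several jars per interval, and prepare all sections alike so that cutting damage is not mistaken for decay.

Lamination misleads when it is used to decide whether a fossil prawn of unknown history was a carcass, because thin moults can retain the same layers. These animals were collected alive and buried whole, so their origin is certain. The scores can be read directly as a record of carcass cuticle breaking down.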